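When treated bacteria have more mRNA than controls but no more protein, a hasty reader infers regulation of translation. Yet after one or two doublings, much of the protein still comes from the overnight culture. The controls may have inherited enough to hide a real induction.

Winter wheat leaves also bring their past to the bench. Their fluorescence after a standard freeze predicts plant survival poorly when they are newly hardened, and better in late winter, possibly because natural frosts condition their membranes. Each assay partly reports on a period that ended before it began.

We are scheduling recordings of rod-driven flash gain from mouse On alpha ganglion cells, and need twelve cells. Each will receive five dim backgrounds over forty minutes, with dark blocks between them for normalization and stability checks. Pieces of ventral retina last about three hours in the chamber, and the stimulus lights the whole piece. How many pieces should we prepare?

Four cells per piece would fit the clock, but would treat baselines with different histories as equivalent. Earlier backgrounds correspond to the overnight culture or the weeks of frost, and only the first cell's first block precedes them all.

In primate On parasol cells, darkness suppresses weak responses, leaving gain nonlinear and slightly below its maximum. Prior light appears to ease this suppression even with negligible bleaching, which makes darkness a poor drift check. If mouse cells behave similarly, later dark blocks will read high, lowering normalized gains and concealing rundown. That is only a suspicion, but it decides the schedule. Bacteria dilute their inheritance at a calculable rate, whereas we have no established waiting time here.

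1. In a pilot, compare dark gain before and after backgrounds, alongside pieces kept dark equally long.
2. Until history proves unimportant, budget twelve fresh pieces plus spares.
3. Record all dark responses first, at several flash strengths.
4. Find a dim reference giving linear, repeatable responses, starting from the primate value of 0.05 isomerizations per rod per second.
5. Allow time to revisit it after each background.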